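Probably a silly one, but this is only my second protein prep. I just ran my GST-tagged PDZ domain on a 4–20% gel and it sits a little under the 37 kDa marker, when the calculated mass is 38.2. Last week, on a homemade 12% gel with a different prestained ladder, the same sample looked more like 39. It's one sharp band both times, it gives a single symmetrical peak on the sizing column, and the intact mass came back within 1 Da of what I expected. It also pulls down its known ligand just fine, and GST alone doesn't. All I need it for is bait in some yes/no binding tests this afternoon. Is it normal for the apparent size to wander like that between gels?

Yes, that's completely normal, and your protein is fine to use. SDS-PAGE only estimates mass to within about 5 to 10%. Prestained markers carry dyes that alter their migration, so their apparent sizes differ between brands and gel systems, and you changed both the ladder and the gel. A shift of 2 or 3 kDa is unremarkable.

The intact mass is the measurement to trust, and a match within 1 Da says you made the right, full-length protein. The sharp band, symmetrical peak and specific ligand binding show that it is also clean and working, so there's nothing more to check.

Go ahead this afternoon, with GST alone at a matching molar amount as your negative control and the known ligand as your positive.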